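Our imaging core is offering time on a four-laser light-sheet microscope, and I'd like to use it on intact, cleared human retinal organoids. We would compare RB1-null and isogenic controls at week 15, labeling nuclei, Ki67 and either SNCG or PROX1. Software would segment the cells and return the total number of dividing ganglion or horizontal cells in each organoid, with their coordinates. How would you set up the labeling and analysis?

Give your fourth channel to a cone marker, and have the software read it in every SNCG+ or PROX1+ cell before assigning a type. Proliferating cone precursors in RB1-null organoids express both of your neuronal markers, however you image them. Your present pipeline would report multiplying neurons in tissue where single-cell sequencing shows their share declining.

1. Choose the antibody on a few cleared samples. RXRγ can reveal the co-expressing cells, but has yet to be validated for adjusting counts. Make sure it reaches the center, labels the tumor-like cells, and spares ganglion and horizontal cells in controls. Move to CRX or OTX2 if needed.

2. Label each organoid for nuclei, Ki67, one lineage marker and the cone marker. Don't spend the spare channel on GAP43 or ELAVL3, which the cone precursors can also transcribe.

3. Image finely enough to separate neighboring nuclei in depth. Segment in three dimensions, measuring nuclear markers within each nucleus and SNCG in the surrounding cell body. Inspect some crowded regions by eye to confirm that the signals belong to one cell.

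4. Sort lineage-positive cells into cone-negative candidate neurons and a separate cone-positive class. Then score Ki67 in each.

5. Keep coordinates out of the classifier. SNCG+ cells are mostly basal in controls, and in embryonic stem cell-derived mutants they gather apically but appear throughout, so location is only a warning.

6. Stain sibling organoids with a further panel that includes VSX2, to flag cycling candidates that are probably progenitors.

7. Export each class's total per organoid, its Ki67+ fraction, and the proportion of lineage-positive cells carrying the cone marker. Because tumor growth dilutes percentages, use the candidate totals per organoid for your main comparison, and show the cone-positive totals beside them.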